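The S9.6 antibody blot is meant to measure DNA:RNA hybrids in extracted DNA. I read that it also detects double-stranded RNA, and that subtracting a normal strain's background won't help, because the contamination varies between strains.

Nitrite, likewise, is supposed to track benzene consumption by nitrate-using microbes. In very dilute cultures it rises while the benzene sits untouched, probably because other community members use the vitamins first. Each readout credits its target with somebody else's work.

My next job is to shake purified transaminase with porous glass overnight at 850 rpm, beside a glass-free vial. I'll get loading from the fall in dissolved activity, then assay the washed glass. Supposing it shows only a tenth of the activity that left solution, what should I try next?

I too would be giving one process sole credit for a total, and so risking an overestimate. My equivalent of the stray RNA or early nitrite would be enzyme inactivated without binding. I might abandon good glass for ruining enzyme that was never on it.

Carriers can inactivate dissolved enzyme during shaking while the carrier-free vial stays fully active. That can halve apparent effectiveness for glycosyltransferases on cellulose, though for my system it's just a suspicion.

So I'll rerun with protein measurements on the starting solution and the pooled supernatant and washes, watching for precipitate. If I'm right, units per milligram should fall. Regardless, my yield will be the fraction of protein removed, and my effectiveness will be the glass's activity divided by what those milligrams were worth at the starting specific activity.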